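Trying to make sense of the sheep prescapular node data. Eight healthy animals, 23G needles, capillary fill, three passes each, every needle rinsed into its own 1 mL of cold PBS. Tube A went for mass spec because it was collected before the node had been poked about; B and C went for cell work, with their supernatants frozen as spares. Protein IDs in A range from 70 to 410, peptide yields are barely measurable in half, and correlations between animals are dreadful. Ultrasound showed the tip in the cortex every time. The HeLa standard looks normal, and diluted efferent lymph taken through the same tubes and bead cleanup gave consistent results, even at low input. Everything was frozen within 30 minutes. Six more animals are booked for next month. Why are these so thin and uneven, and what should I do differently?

My best bet is that tube A is the wrong tube. Without suction, the first pass tends to give less protein, and a more variable profile, than the second, perhaps because the first puncture loosens tissue and frees fluid. A microlitre of lymph holds tens of micrograms of protein, so your yields suggest that only a trace reached the tube. Ultrasound confirms position but not filling, and your HeLa and lymph controls largely clear the instrument and cleanup.

The advantage is uncertain in sheep, and a third pass may not share it, so test your spares. Measure protein by micro BCA and albumin by a sheep ELISA in B, C and any remaining A, then run B from your best and worst animals by mass spec. If B is richer and more consistent, pass order is the likely problem. If all three are thin, a single pass in 1 mL is too little.

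Don't reject a tube for redness alone. Check haemoglobin, since abundant blood proteins can mask others in mass spec. Also fill an identical needle with sheep blood, rinse it into the same volume and process it identically. Many proteins found in B but not in that control argue against the gain being just blood.

The other candidates are material staying in the needle and variable cell content. Flush through the bore several times into separate tubes, and spin before freezing, at 400 g for five minutes and then 2,000 g for ten. If your richest A runs are full of histones and ribosomal proteins, lysed cells explain some of the spread.

Next month, rinse each pass into 100 to 200 µL in a low-bind tube, recording pass order, visible fill and blood. Unless the spares say otherwise, analyse the first flush of the second pass. Pool only the pellets for cell work, since weaker supernatants dilute the signal. Digest equal protein amounts, and take matched plasma for comparison. If possible, check yields from the first two sheep before sampling the rest.

If that still gives too little, try pooling and concentrating the supernatants, gentle suction or, if the animals are being culled, centrifuging excised node over a fine mesh to recover fluid. I wouldn't read the current differences between animals as biology.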